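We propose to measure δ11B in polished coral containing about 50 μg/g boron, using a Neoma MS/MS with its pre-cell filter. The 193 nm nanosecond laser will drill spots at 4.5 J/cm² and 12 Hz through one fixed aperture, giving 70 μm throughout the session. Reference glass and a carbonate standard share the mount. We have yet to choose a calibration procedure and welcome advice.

Coral and glass ablate differently, and calibrating one material against another can leave behind any bias that the two don't share. On this instrument, the known trouble is that carbonate δ11B rises when the sample beam is wider than the glass beam, the reverse of the fall seen on older spectrometers. That requires unequal diameters, and your aperture gives both materials 70 μm. Faster ablation of the coral is no reason to intervene, since equal diameters work best even at about twice the glass's ablation rate.

Ordinary bracketing is therefore right. Your coral has ample boron for these settings, so run the glass before and after the samples, normalise to it, and report the carbonate standard as the routine accuracy check.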